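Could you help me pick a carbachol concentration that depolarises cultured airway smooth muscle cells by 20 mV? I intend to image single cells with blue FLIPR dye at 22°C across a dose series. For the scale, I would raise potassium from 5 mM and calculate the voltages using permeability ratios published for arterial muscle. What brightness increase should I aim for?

Get the target from your own cells. In some HEK cultures, Goldman-Hodgkin-Katz calibration with someone else's ratios reads so low that a nominal 20 mV is really 30–40 mV. Whether or not excess weight on other ions is to blame, a similar error would make you choose too much carbachol.

Substitute K⁺ for Na⁺ to reach 15, 40, 80 and 120 mM, maintaining dye and quencher. Subtract background and divide each 30-second plateau by baseline to get F/F0. Then make a Nernst fit of ln(F/F0) against ln(K/5), with an intercept and without the baseline point. Its slope is the apparent charge, |z|, and your target is F/F0 = exp(20|z|/25.4). A slope of 0.65 would mean aiming for about 1.67.

Your muscle cells might not be K⁺-dominated, so compare each preparation with the clamp value of roughly 0.7. Far below 0.6, your apparent 20 mV might really be 10 or less. At 1 or more, you risk overshooting.

If the line is straight and near 0.6–0.7, choose the dose reaching that target. Otherwise, set the dose by electrical recording.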